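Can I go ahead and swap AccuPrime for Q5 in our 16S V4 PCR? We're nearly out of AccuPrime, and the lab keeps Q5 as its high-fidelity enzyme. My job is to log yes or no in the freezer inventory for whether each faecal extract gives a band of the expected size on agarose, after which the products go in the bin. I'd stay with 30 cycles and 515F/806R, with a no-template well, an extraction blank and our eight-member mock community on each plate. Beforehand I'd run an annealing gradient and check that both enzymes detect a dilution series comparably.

The V4 product is roughly 300 bp, or somewhat longer with adapters, which is an easy target for either enzyme. Their error rates would alter only a small minority of molecules, and substitutions would not visibly move a band on agarose. Differences in chimera formation or taxon preference could matter for sequencing, but your products are discarded and only their presence is recorded.

Is there enough amplification to spare? A nanogram of bacterial DNA contains on the order of a million 16S copies, while a visible 10 ng band contains about thirty billion molecules. That requires around fifteen perfect doublings. Thirty cycles leave ample room for a modest difference in efficiency with typical faecal extracts, and your dilution series addresses the weak ones, where a call could change.

Could the primers be unsuitable? Q5 copes poorly with uracil and inosine, but standard 515F/806R primers use mixtures of ordinary bases at their degenerate positions. Its buffer does shift the best annealing temperature, which your gradient will establish. Even if it favoured some taxa severalfold, the many others in stool would still supply a band.

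Faecal inhibitors are a possible difference, since polymerases vary in their tolerance. However, these are extracted samples with a large amplification margin, and nothing you describe suggests troublesome carryover. An occasional inhibited extract is a limitation of this screen with either enzyme, and a negative entry still accurately records that it gave no band. That does not justify a separate validation exercise.

What about false positives? Trace bacterial DNA in reagents is normally many orders of magnitude below the template in a stool extract. If it became visible at thirty cycles, the no-template well or extraction blank would show it. The mock community, meanwhile, would reveal a failed master mix or cycling run before you logged a plate of negatives.

Yes, go ahead with Q5. The gradient, dilution comparison and plate controls you already plan are enough for this inventory.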